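A lipid chemist would naturally assume that ceramides stay with phospholipids when hexane draws fat out of aqueous methanol. Yet some leave with the hexane, and the retained layer understates how much the tissue contained.

A microbiologist may equally trust ethanol to extract the stain from bacterial films. Treated films can retain more, possibly because they are denser, so equal extract colours can conceal unequal staining. Both workers are treating a selective recovery as the whole sample.

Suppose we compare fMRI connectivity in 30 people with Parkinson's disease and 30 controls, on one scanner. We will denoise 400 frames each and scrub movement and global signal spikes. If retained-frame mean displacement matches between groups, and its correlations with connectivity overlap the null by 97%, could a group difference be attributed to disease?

Both assurances come from a selected portion, which can look alike in samples that began very differently. Retained frames stand for the methanol layer or ethanol extract. Patients might lose 120 frames and controls 20, with identical average movement afterwards. Noisier or biased connectivity could then masquerade as disease.

That attribution would be premature, because passing against mean displacement leaves dependence on frame loss untested. Corrupted frames cannot be recovered like dye, so tally them. Before comparing groups, correlate connections with scrubbed-frame count and proportion retained, looking for over 95% overlap with permutation nulls. On any failure, revisit denoising or exclude extreme outliers, then repeat all three checks.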